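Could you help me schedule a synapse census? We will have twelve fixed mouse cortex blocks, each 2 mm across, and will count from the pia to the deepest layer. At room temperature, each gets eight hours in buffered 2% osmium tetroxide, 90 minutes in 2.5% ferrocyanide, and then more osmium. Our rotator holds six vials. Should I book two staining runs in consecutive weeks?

Osmium penetration is the usual concern, but scaling from 22 hours for 4 mm gives about five and a half for your blocks, so eight should suffice. Your calendar depends more on the brief bath that follows. Anything that soaks in from outside treats the middle last, so stopping early can leave the middle unfinished, while waiting can overtreat the surface.

Your 90 minutes is a timing for 1 mm samples. At 2 mm it can leave weak contrast in the core, where missed synapses would pass for a real difference between layers.

Simply lengthening it has its own risk, because ferrocyanide can draw osmium out, beginning at the surface, and very long baths at room temperature can break tissue apart. Some labs see damage beyond about 12 hours, yet 17–22 hours followed by more osmium can stain 2 mm brain evenly. The disagreement is unexplained.

Either build your schedule around a complete protocol validated for these blocks, including its later osmium, or book a pilot first. Try 90 minutes and 6, 12, 18 and 24 hours on spare cortex, changing nothing else, and inspect edge and centre by electron microscopy. Then book both runs around the shortest bath that makes synapses countable throughout.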